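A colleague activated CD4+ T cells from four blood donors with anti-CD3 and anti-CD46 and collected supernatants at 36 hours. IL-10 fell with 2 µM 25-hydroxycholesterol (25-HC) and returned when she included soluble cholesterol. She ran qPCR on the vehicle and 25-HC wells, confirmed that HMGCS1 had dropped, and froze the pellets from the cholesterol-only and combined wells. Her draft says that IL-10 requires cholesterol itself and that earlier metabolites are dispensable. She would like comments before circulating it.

The combined wells never went through qPCR, yet the conclusion depends on synthesis staying repressed in them. Textbook feedback predicts that it would, but soluble cholesterol given with 25-HC can restore SREBP-2 target expression. She may simply have cancelled her inhibitor.

She should extract the frozen pellets and measure LDLR, HMGCS1, FDFT1 and DHCR7 across all four conditions. For each gene, she should calculate 2^(−ΔCt), where ΔCt is target Ct minus reference Ct, and divide by the same donor's vehicle value.

If expression remains low where IL-10 returned, cholesterol probably bypassed the block. If expression has rebounded, cholesterol supply, resumed synthesis and neutralisation of 25-HC all fit. The draft should then say that cholesterol counteracted 25-HC and that IL-10 tracked expression of the biosynthesis pathway.

The claim about earlier metabolites should come out for now. Titrating atorvastatin around 5 µM, with and without 250 µM mevalonate, would test the need for pathway activity independently. Any claim of depletion also needs a measurement of cellular cholesterol.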